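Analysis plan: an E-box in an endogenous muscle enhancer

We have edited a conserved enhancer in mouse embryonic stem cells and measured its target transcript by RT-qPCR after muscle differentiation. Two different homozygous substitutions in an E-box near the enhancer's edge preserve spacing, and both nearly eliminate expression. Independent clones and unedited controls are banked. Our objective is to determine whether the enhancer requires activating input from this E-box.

The primary comparison will be between the substitutions and two nested deletions removing the E-box with its neighborhood. Substitutions alone are insufficient because both could leave a damaged complex that disables the remaining enhancer. A motif-only deletion could do likewise. Independent clones of each genotype will be differentiated alongside unedited controls, and expression will be reported relative to those controls.

If both edit types reduce expression, we will report support for activating input, noting that deletions also alter spacing and remove other sequence, possibly including sequence needed at long range.

If a deletion preserves expression, we will invert 50–80 bp around the site, with and without a substitution, using two sets of breakpoints. Rescue will support local disruption only if the unmutated inversion is active. This mechanism rests on limited reporter evidence and will be described as an inference.

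Before rejecting activating input, particularly without rescue, we will mutate neighboring sites alone and with the E-box substitution. Increased or restored expression will suggest that deletion concealed an activator by also removing a repressor.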